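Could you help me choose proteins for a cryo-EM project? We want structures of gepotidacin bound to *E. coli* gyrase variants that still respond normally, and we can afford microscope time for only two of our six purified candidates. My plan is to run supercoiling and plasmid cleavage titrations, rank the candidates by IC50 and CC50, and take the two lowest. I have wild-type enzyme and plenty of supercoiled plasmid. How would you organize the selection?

Settle which candidates are really sensitive before ranking them, because your rule could put a resistant enzyme first. *E. coli* gyrase can resist gepotidacin with no rise in either fitted value while its maximal drug-induced cleavage drops about eightfold. IC50 follows catalysis, and CC50 is measured against whatever maximum the enzyme itself reaches. A curve that hardly rises can therefore return an attractively low CC50, which is too imprecise to indicate tighter binding.

1. Run wild type and all six candidates at 100 nM holoenzyme with 10 nM negatively supercoiled plasmid. Use 0–25 μM gepotidacin for 20 minutes at 37 °C, give every protein a drug-free lane, and confirm that cleavage levels off.
2. Measure the nicked band, since gepotidacin induces only single-stranded breaks. Express it as a percentage of the input plasmid.
3. Subtract each protein's drug-free percentage from the rest of its series. The height at saturation is its net plateau.
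4. Overlay the curves in those units and compare each height with wild type. Your selection depends most on this step, and scaling each curve to its own maximum would erase the difference you need to see.
5. Make a table containing IC50 from the supercoiling assay, CC50 and net plateau. Shortlist only the proteins that largely retain both potency and plateau.

A collapsed plateau counts as evidence of resistance. The likely explanation is that the drug traps fewer cleavage complexes, although low activity of the enzyme or preparation could contribute. If you would be sorry to lose a particular candidate, consider matching it to wild type for drug-free catalytic activity and repeating the net cleavage comparison at saturating drug. A remaining shortfall argues that the preparation is not the whole explanation.

Book the microscope for two proteins from the shortlist, and leave out any whose plateau has collapsed, however good its midpoints look.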